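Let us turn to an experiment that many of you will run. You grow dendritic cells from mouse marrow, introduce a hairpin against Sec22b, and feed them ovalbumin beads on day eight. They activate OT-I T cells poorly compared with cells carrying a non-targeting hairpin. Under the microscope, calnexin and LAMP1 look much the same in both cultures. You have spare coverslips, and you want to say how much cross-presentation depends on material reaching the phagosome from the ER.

Use those coverslips first. Sec22b shRNA can nearly erase the storage endosomes carrying the aminopeptidase IRAP and syntaxin 6, and neither of your stains would tell you. Losing IRAP is enough to hasten phagosome maturation and weaken cross-presentation, even with ER delivery intact. So co-stain both markers with Sec22b, image at identical settings, and plot each against the Sec22b remaining in every cell. If they fall together, your defect has a second possible explanation. The evidence for this loss comes from one hairpin, so check that hairpin-resistant Sec22b restores both endosomes and presentation.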